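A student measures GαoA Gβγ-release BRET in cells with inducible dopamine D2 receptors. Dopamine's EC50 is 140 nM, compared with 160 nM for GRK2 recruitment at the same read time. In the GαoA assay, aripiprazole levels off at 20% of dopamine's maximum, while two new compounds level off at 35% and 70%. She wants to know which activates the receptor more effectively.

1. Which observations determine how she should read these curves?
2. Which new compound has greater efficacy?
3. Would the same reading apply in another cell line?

1. Dopamine's potency is nearly identical in both assays, and aripiprazole remains clearly partial. Weak agonists reach full height when spare receptors saturate the sensor, which also makes dopamine far more potent at GαoA. These cells show neither sign.

2. The compound reaching 70% has greater efficacy at GαoA. She can compare the plateaus directly, as usual.

3. It might not, because amplification depends on receptor expression and findings differ between laboratories. She should check dopamine's potency and aripiprazole's maximum again in any new line.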